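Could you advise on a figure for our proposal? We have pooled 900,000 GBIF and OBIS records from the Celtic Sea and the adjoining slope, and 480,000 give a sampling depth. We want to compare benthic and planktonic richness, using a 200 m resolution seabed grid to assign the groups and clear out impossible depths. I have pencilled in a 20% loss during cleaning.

Measure the loss on a random sample before quoting it. Flag records whose depth exceeds their pixel's by more than the reported depth accuracy, and withhold them from the habitat comparison without deleting them. Until then, assume that half of your 480,000 will fail, largely on the shelf, and that only about 5% of survivors will be benthic. Results elsewhere are mixed, so trust your sample.

Separately, exclude records deeper than 500 m located shoreward of that contour. This usually removes a fraction of a percent, so give each check its own figure.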